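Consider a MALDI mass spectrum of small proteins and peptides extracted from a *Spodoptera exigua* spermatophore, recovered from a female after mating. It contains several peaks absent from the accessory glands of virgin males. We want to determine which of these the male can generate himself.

A peak can arise in four ways, so write the observed set as S = M ∪ P ∪ F ∪ Q. Here M is unaltered male material, P is male material cut by male enzymes, F is female material, and Q is male material cut by female enzymes.

Deleting peaks seen in virgin females leaves Q in place and removes any male peaks shared with F. Rinsing cannot reverse cleavage either.

Both F and Q require contact with the female, whereas completing a spermatophore, once started, does not. It follows that we should shorten contact. Let virgins couple for five minutes, part them gently, and keep the male until he completes the spermatophore externally. Collect it, snap-freeze promptly, and extract with protease inhibitors. Now S is approximately M ∪ P.

Notice that P survives. Cleavage does occur in external spermatophores, so fragments found there point to male proteases.

The approximation is inferred from how the sample forms and is untested across the proteome. Check it against spectra of natural spermatophores and virgin tracts from both sexes.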